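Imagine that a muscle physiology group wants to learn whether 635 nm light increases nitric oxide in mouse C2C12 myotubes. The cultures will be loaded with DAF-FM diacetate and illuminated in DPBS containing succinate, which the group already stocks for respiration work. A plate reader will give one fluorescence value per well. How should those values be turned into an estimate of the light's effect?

Write an unlit well's signal as B, and a lit well's as B × (1 + r). Then r = lit/unlit − 1. Treating r as a property of the light alone assumes that the buffer affects only B and cancels out.

That assumption fails in hTERT-RPE cells. There, r is positive with pyruvate, indistinguishable from zero without substrate and negative with succinate, while B drops severalfold without pyruvate. Myotubes may or may not follow suit, so both quantities must be measured for each fuel.

It follows that one plate should carry 8 mM sodium pyruvate as the default, plain DPBS and succinate, each with lit and foil-covered wells. Add cell-free wells with free DAF-FM for every buffer. Read immediately and an hour later. Because a small B inflates r, require the raw difference to exceed the covered wells' scatter.

A similar cell-free shift, or any claim about nitric oxide itself, needs an independent assay. If no r is positive, check loading and dose. Keep succinate if it yields a rise requiring cells, and switch to pyruvate if that alone does.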